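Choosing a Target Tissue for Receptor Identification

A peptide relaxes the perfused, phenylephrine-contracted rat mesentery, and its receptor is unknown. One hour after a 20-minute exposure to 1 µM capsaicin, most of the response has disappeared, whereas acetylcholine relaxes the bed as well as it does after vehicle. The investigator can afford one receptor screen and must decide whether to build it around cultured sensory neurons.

These observations cannot yet justify a neuronal screen, because an endothelial receptor could produce them too. Capsaicin releases calcitonin gene-related peptide (CGRP), which can almost eliminate stimulated endothelial nitric oxide (NO) production within an hour. Acetylcholine remains effective because prostanoids take over and hyperpolarization persists.

First examine NO alone. In companion beds, perfuse 10 µM indomethacin for 15 minutes and maintain it, contract with 70 mM KCl replacing equimolar sodium, and apply 100 nM acetylcholine for one minute. Do this before and an hour after capsaicin or vehicle. Reduced relaxation, with a preserved response to the NO donor SNAP (300 nM, two minutes), reveals an endothelial deficit.

Next retest the peptide at matched phenylephrine tone with indomethacin and nitro-L-arginine (100 µM, at least 45 minutes). Subtract percentage relaxation after capsaicin from that after vehicle. A remaining difference favors screening neurons, especially if 300 nM CGRP(8–37) inhibits the peptide in untreated beds. Otherwise, keep endothelium as a candidate, remembering that nerves and NO may act in series. This effect is documented in one laboratory's male rat mesenteries, so check it in your own preparation.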